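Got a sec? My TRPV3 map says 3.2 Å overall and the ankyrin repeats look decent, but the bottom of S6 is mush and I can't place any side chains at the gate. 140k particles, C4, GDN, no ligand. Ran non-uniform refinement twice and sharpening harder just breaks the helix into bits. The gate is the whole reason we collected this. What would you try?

I'd try symmetry expansion and focused classification on the gate. Most likely you're averaging different S6 conformations. TRPV3 can adopt C2 arrangements, and S6 can switch between alpha- and pi-helical forms, rotating its lower half. Sharpening can't undo either mixture.

1. Check the unsharpened and locally filtered maps first. The 3.2 Å is a global figure, and the gate may be traceable with gentler sharpening.
2. Classify without alignment, using a soft mask around all four copies of S5, S6, the S4-S5 linker and the TRP helix. Start with four to six classes and T around 20 to 40 in RELION, or a 4 to 5 Å filter resolution in cryoSPARC. Refine good classes in C1, then impose C2 or C4 only where supported. Distinct fourfold classes suggest mixed states, while matching opposite subunits suggest C2.
3. Expand in C4 and repeat with a mask on one subunit's gate region, which catches subunits moving independently. Subtract the micelle and ankyrin repeats if they dominate. Use only local refinement afterwards, so the expanded copies don't align onto each other.
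4. Refine the best classes with a mask over the whole transmembrane domain and TRP helices, since the gate alone is too small to align. If the entire membrane region is soft, do this first, because the ankyrin repeats may be driving alignment.
5. If classes won't separate, run 3D variability at about 5 Å. Smooth movement of S6 would suggest continuous flexibility, and subsets from either end may give you a backbone trace.

If none of that helps, I'd change the sample before collecting more. Lipid nanodiscs are the best next step, as they have given well-resolved closed TRPV3 gates. For now, model only the supported backbone and don't quote a gate radius.

When you build, compare both alpha- and pi-helical models against the density. The switch changes which residues face the pore, so a borrowed register can give you the wrong gate.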